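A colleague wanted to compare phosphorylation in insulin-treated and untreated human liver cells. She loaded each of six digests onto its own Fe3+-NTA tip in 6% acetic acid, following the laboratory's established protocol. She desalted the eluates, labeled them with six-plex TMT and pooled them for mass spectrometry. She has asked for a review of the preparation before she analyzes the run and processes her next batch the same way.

Loading in 6% acetic acid is routine, and its weakness is that phosphopeptides already bearing TMT may fail to stay on Fe3+-NTA, as also happens with standard TiO2 loading. Samples labeled first therefore call for Fe3+-NTA loading in 0.5% acetic acid near pH 3, with recovery checked on labeled material.

Her peptides, however, were still unlabeled when they met the tips, so the tags could not have affected binding. The established buffer and its enrichment recovery estimates apply. She should analyze the run as usual and prepare the next batch unchanged.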